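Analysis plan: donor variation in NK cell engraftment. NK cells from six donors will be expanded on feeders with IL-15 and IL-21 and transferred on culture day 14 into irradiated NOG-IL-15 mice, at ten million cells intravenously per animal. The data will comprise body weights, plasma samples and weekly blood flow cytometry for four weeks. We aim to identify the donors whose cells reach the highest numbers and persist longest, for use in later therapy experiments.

A ranking based simply on mice that finish the experiment could favour the wrong donors. Cells kept in cytokines until harvest arrive activated and can cause weight loss within 24–48 hours. Irradiation aggravates this, and some donors provoke it severely, so animals would go missing selectively. Analysis cannot recover their counts, and we will therefore address the problem before transfer.

1. We will grow surplus first-cycle cultures, which engraft better than thawed, re-expanded cells.
2. Mice will receive 0.9 Gy on culture day 10, with the dose confirmed on our irradiator. Doses of 1.5 Gy or more are poorly tolerated by this strain.
3. On day 12, every culture will be washed and reseeded without any cytokines, including IL-15. This is the principal safeguard, and it is not expected to reduce engraftment.
4. On day 14, we will dose by viable count. Relative to an unrested aliquot, CD69 should decrease, with CD16, NKp46, NKG2D and CD38 retained.
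5. Weights will be taken before irradiation, at injection and daily thereafter. Percentage change will be calculated as 100 × (current weight − baseline weight) / baseline weight, using each of the first two weights as a baseline, and examined by donor at 24 and 48 hours.
6. Because resting has limited support and mixed results across laboratories, steps 1–5 will first be piloted for each donor alongside irradiation-only controls. We expect stable weight and undetectable plasma human interferon-gamma, which we treat as a marker rather than a proven cause. Similar losses in controls will implicate radiation. Additional losses in cell recipients will prompt a longer rest, up to four days if viability holds, applied equally to all donors.
7. We will compare weekly human CD45-positive, CD56-positive counts, expecting peaks around days 7–14 that may differ by tens of times between donors. Every early removal will be reported by donor, with its timing and reason.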